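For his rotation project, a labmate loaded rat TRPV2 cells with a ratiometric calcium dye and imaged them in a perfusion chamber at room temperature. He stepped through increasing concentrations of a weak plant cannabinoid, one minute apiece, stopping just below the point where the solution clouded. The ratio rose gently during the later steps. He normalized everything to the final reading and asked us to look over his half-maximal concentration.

Normalizing to the last reading makes it look like a maximum, although both dose and elapsed time were still pushing the signal upward. Slow, feeble channel activation affects imaging just as it affects patch recordings.

He should repeat the experiment with two changes together. First, he should sensitize the cells with one brief excursion to about 60 °C, at roughly 5 °C/s, with no cannabinoid present. Second, he should perform all subsequent perfusion at a steady 42 °C. Skipping the second change can yield bigger signals that still fail to settle.

Imaging requires extracellular calcium during dosing, so he must let the ratio stabilize after heating before taking his baseline. He can then wait out each concentration until the trace is level, subtract baseline, and fit a Hill curve with a freely varying maximum. Each coverslip provides one run.

Heat can affect dye behavior and membrane integrity, making identically treated vehicle and untransfected coverslips essential. Imaging evidence for this procedure is limited, so he should also check that any upper plateau lies below dye saturation before quoting an apparent EC50.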